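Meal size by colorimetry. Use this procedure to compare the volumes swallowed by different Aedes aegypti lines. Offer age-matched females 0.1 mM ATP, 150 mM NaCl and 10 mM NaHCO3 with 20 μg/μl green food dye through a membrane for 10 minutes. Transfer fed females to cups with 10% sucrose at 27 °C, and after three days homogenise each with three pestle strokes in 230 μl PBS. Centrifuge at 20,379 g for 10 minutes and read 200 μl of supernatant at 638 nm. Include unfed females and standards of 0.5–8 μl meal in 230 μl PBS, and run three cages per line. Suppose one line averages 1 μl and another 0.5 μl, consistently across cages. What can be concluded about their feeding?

The three-day wait is the deciding detail. Females begin voiding a saline meal within minutes, and over three days on sucrose they will pass much of the dye too. An engorged female takes roughly 3–5 μl, so readings of 1 and 0.5 μl could easily be remnants of equal meals. Tissue masking or trapping the dye is minor by comparison, since the dye is water-soluble and unfed females supply the background.

The lines differ in dye remaining, which could reflect intake, clearance or both, so no conclusion about meal size follows. Repeat the assay, freezing females immediately after the ten-minute feed.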